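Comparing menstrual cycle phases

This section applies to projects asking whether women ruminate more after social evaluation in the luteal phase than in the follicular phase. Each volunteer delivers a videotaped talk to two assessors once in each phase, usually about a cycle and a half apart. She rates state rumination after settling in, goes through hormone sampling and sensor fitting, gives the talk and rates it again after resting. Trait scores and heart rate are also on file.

The usual first move is to counterbalance the starting phase and trust the gap to restore the response. Yet at a repeat talk, reliable increases over the early rating may occur in only a few percent of high ruminators, down from around 40%.

1. Assign each woman one phase where feasible, because counterbalancing cannot recover an absent response.

2. Ask about rumination again just before the talk. Scores can drop during preparation, so finishing below the early rating does not establish reversal.

3. Check both baselines for every visit and trait group before declaring failure. Heart rate and distress cannot substitute, as they can rise regardless.

4. Calculate (post − pre) / (SD × √(2 × (1 − r))), keeping baseline standard deviation SD and reliability r fixed across visits. Count values above 1.96, below −1.96 and between separately, since the label "nonresponder" hides decreases.

5. Include order in the model, because a phase difference that flips with order points to a visit effect.

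6. Pilot two talks first, as these rough rates have a narrow basis and may differ in cycle research.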